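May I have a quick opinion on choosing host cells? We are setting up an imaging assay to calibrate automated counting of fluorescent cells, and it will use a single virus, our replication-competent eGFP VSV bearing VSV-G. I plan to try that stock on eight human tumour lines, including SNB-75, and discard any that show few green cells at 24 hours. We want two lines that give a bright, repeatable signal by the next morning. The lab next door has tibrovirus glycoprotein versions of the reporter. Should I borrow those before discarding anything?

There is no need to borrow them, because your assay will only ever use the VSV-G virus.

Discarding VSV-G-negative lines is a mistake when the aim is to survey entry through different glycoproteins. SNB-75 resists VSV-G but is infected efficiently through Beatrice Hill virus G, so such a survey would lose a true positive. For you, that ability has no value. A line that stays dark with your one virus is a poor host whether the obstacle comes at entry or later.

Seed the eight lines at the density you will use for imaging, with replicate infected wells and uninfected background wells. Add the stock at MOI 3, and measure the percentage of green cells at 24 hours. Repeat the promising lines on another day to check consistency, and favour those whose cells the software can outline easily.

Record the rejects as poorly infected by this stock, which is all your decision requires. Expect SNB-75 to be among them, and build the assay on the two brightest, most consistent lines.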